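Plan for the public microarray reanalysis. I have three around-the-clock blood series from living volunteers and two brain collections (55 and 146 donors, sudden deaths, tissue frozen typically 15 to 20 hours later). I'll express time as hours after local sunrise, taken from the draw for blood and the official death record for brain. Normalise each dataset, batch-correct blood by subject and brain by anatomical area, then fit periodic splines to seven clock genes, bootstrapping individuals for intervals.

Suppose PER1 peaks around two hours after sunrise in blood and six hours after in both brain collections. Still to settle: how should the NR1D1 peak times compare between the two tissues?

Each brain donor supplies one snapshot, and ordering donors by time of death reconstructs a daily cycle. PER1 and NR1D1 are both driven by CLOCK and BMAL1, with NR1D1 usually peaking a few hours before PER1. When a tissue's clock runs later, the two tend to move together.

Could the brain clock have kept running until freezing? The numbers make this tempting, because an extra 20 hours would make peaks appear 20 hours early, which looks the same as four hours late. But that requires nearly a full cycle of transcription, translation and regulated protein turnover at normal speed. Brain ATP collapses within minutes of circulation stopping, and the body then cools. The oscillator cannot keep going under those conditions. RNA decay will add noise and may weaken the rhythms, but it will not carry the clock through another cycle. With sudden deaths, the recorded time is the appropriate one to use.

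I'll therefore treat the PER1 gap as a real phase difference between the tissues. It is only an approximate guide to other genes, since PER1 also responds to cortisol and the spacing between peaks varies somewhat by tissue. I'll calculate the NR1D1 difference on a 24-hour circle, with its bootstrap interval.

NR1D1 should peak roughly four hours later in both brain collections than in blood, probably during the latter part of the night in blood and around dawn or early morning in brain.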